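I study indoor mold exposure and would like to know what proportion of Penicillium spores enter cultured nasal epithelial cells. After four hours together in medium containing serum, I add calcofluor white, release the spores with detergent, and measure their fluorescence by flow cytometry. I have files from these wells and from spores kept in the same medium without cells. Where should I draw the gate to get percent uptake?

You need to see where the spores are before any gate can be trusted. Aspergillus conidia can become weakly stainable in epithelial coculture while remaining outside, making a cell-free reference badly overstate entry. Whether your Penicillium does this is uncertain, but your present controls cannot exclude it.

1. Stain every spore before exposure. Calcofluor is fine for simply locating them. Hold serum constant, since it can reduce staining.
2. Fix cultures early, when entry should be negligible, and at four hours. Label membranes with fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes).
3. Take confocal z-stacks from above the cells to beneath them. Require complete enclosure in orthogonal sections, because one plane can make a surface spore appear internal.
4. Classify 100–200 cell-associated spores in each of three wells, in three independent experiments. Percent uptake is 100 × internal / (internal + surface-bound).

Run your original protocol alongside. Keep it only if visibly external spores are bright, the histogram has distinct populations, and its percentages match the images at both times.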